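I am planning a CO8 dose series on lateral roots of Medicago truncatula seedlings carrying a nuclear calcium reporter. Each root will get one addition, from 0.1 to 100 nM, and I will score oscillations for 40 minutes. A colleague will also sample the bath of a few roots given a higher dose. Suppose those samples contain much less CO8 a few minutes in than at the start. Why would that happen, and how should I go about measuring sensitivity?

Expect that drop. These roots remove about half of the applied CO8 within 10 minutes, probably through their chitinases. Your dose axis therefore shows only what each root started with. You cannot correct it by dividing by two, since fragments of four or more sugar units are active too.

Run the whole series twice in parallel. Give one set 1 mM acetazolamide, a chitinase inhibitor, for 30 minutes beforehand, and include it at 1 mM in every CO8 solution. Give the other set 0.1% DMSO on the same schedule, matching solvent throughout.

The drug slows the loss without stopping it. Oscillations start sooner and appear at lower CO8 doses, while the drug alone triggers none. Preserved CO8 may account for this, but acetazolamide also inhibits carbonic anhydrases and could make the root more responsive in general, perhaps through cell pH. The treated threshold is therefore not the true sensitivity.

Plot both curves against starting concentration, and report the acetazolamide and DMSO results side by side.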